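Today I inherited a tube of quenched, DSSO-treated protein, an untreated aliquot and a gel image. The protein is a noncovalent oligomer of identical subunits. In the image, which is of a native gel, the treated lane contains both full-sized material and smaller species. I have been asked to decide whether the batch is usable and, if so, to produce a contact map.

I should put both samples through size-exclusion chromatography and base the decision on that. It is tempting to fail the batch from the image, but a treated oligomer can separate during electrophoresis while holding together in solution. Perhaps modification loosens a contact without tying it shut. That idea is untested and the effect is thinly documented, so I will regard the bands as provisional in either direction.

I need a resin that resolves my oligomer from half and double its mass. Both runs will use one column, physiological buffer and similar loading concentrations. The untreated peak will be my marker, since shape makes calibration standards unreliable. If even that sample dissociates, I will need a different solution measurement at the working concentration.

If the profiles agree, I will collect the treated peak and carry on. Seeing it split on another native gel would not change my mind. If there are larger or smaller species, I will take only cleanly resolved intact fractions, and abandon the batch only if they are insufficient.

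Next come reducing and nonreducing SDS gels, with untreated lanes so that I do not mistake disulfides for cross-links. Plenty of monomer or a weak top band is acceptable. A small interface, or one without lysines, may never be bridged however much DSSO I add.

Because the subunits are identical, I will cut out and digest the monomer and oligomer bands separately. Anything linked in the reduced monomer lies within one subunit. Before calling another link intersubunit, I must confirm its absence from the monomer by extracted ion intensities, since the search could simply have missed it.

Finally, I will place the links on a structure if one exists. Most alpha carbon distances should fall within about 26 Å, and longer ones will send me looking for flexibility, model error or contaminating conformations. My report should say that unlinked surfaces may still touch, and that matching elution supports assembly without proving the conformation unchanged.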